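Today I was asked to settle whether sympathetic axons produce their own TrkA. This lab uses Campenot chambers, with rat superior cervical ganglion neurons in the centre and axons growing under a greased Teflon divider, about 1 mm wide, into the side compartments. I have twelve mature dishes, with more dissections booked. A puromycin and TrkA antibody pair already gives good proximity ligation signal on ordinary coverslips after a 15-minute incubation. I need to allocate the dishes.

Most people would begin by putting puromycin in every compartment and trusting the divider's width to keep somatic products away. But a millimetre in 15 minutes is only about 1.1 µm/s, within reach of fast transport. Cell bodies make so much protein that a little export could matter, and the drug might spread too. Somatic labelling can show up beyond 750-µm microfluidic grooves in that time, and Teflon will not stop cargo inside an axon. Inhibiting the whole dish would tell me nothing about origin.

So what matters most is where I put the drug. Each dish will get the same pulse, a lower fluid level wherever the puromycin goes, and immediate fixation. I need four groups.

1. I will label only the side compartments to get axonal density A. I must also image the centre, because labelled cell bodies would mean that isolation had failed.
2. I will label only the centre in sister dishes. Bright cell bodies will confirm the pulse worked, and the side compartments will give the crossover density, S.
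3. I will pretreat the sides with anisomycin before labelling them, to get background B.
4. I will put TrkA siRNA in the sides alone for about 24 hours before labelling there. Specific puncta should become scarcer.

I will count per tubulin-positive area at matched distances from the divider, repeating across dissections. If A beats B and the centre is unlabelled, local synthesis is supported, more convincingly if A beats S too. A large (S − B)/(A − B) will send me back to try a shorter pulse. Subtracting S from A would be wrong, as A involves no labelled cell bodies.

I cannot borrow a crossover figure, since the evidence covers a single ER membrane protein and the mechanism is unsettled. Nor will I treat puncta as exact translation sites, because tagged chains leave ribosomes.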